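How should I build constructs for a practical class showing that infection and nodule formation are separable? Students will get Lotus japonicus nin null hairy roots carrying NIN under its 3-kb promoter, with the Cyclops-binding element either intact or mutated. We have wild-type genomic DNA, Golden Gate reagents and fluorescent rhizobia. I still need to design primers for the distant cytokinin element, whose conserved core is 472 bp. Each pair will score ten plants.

Best answer: Choosing those primers means deciding how much of a natural control region to leave behind, before you deliberately damage what remains. Conservation shows where some important sequence lies, but it doesn't mark the limits of what helps. A closely cropped region may function and yet be unable to tolerate a second loss, probably because the neighbouring DNA supplies extra protein contacts or useful spacing.

In your class, the second loss is the Cyclops mutation. If you take only about 1 kb around the core, the intact construct will rescue well enough to look convincing, but the mutant will give neither root hair infection threads nor nodules. Students would conclude that both need the same element, and miss the separation that you want them to see.

Place your primers roughly 2.4 kb upstream and 2.2 kb downstream of the core, giving about 5 kb, and fuse that to both promoters. This isn't a proven minimum, but it gives infected nodules on around nine in ten transgenic root systems with the intact promoter, and retains nodule formation with the mutated one. Have students record threads, total nodules and fluorescent nodules separately, pool the fraction of transgenic root systems showing each, and section some nodules to confirm their infection status.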